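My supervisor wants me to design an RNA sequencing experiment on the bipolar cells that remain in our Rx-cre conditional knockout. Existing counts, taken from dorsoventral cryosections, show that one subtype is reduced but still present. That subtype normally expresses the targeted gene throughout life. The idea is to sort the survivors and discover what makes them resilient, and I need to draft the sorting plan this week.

The usual move is to treat every survivor as mutant, but I could end up sequencing cells that never lost the gene. Rx-cre deletion can be total in nasal retina and patchy where our sections passed. As this pattern may differ between colonies, I will map the protein on oriented wholemounts first. I will then count nasal fields separately against matched controls and co-stain the survivors for the protein. If they all retain it and vanish wherever deletion is complete, there is no resilience to profile. Protein-negative survivors would justify sorting.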